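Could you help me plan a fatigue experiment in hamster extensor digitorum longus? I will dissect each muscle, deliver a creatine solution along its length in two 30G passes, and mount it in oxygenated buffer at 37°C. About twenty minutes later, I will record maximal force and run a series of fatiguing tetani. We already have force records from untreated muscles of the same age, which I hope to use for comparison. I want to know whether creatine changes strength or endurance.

A quick comparison with those records could blame creatine for weakness caused by the needle. In isolated rat EDL, expect two lengthwise 30G passes to remove about 30% of maximal specific force, although the needle's cross-section suggests only a few percent. One untested explanation is that each track crosses many short, oblique fibers. The evidence is limited, so you will need to measure the loss in hamsters.

1. Start by predicting vehicle force as 0.7 times your untreated force. Even tolerated solutions may leave only about 60%, so that deficit alone would not show toxicity.

2. Pilot untreated, needle-only and vehicle muscles with matched handling times. Needle-only versus untreated gives the puncture cost, and vehicle versus needle-only gives the fluid cost. Replace 0.7 with your measured vehicle-to-untreated ratio.

3. Judge creatine against vehicle. This choice matters most, because both groups then carry the same injury.

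4. Fix the number, length and direction of passes. If force is too low, try fewer or shorter passes before cutting the volume. A rat EDL takes 20 µL of saline with no detectable extra loss, though a smaller muscle may not.

5. Look for damage at 100–200 Hz, since twitches and 60 Hz contractions can appear normal in punctured muscle.

6. Record each baseline after injection, and divide force after fatigue by that baseline.

7. Report specific force in N/cm² too. Creatine could improve the retained fraction while leaving muscles weaker than uninjected ones.

Before the main experiment, confirm that untreated muscles reach your usual force and that needle-only and vehicle values lie close together. If vehicle falls well below needle-only, examine the solution and its volume.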